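A chemist naturally assumes that hydrochloric acid, added to strip a protecting group, leaves everything else alone. On a very electron-rich ring it can also remove bromine or substitute chlorine, probably by reversing the bromination. The impurity then comes from the procedure itself, as it can wherever a susceptible molecule meets reactive conditions.

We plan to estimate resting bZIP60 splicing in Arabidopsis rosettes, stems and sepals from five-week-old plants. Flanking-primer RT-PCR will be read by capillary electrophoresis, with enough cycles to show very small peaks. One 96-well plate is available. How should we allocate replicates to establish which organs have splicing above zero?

Replication cannot average away something that the procedure makes every time. PCR is our acid, and unspliced bZIP60 our sensitive ring: it gives a small spliced-size peak, probably because of its double hairpin. More plants would only make false activity look more significant. The chemist can change acids, whereas we must spend wells measuring the by-product.

1. Reserve replicate wells for genomic DNA, matched to each organ's unspliced input and run identically.
2. Include template dilutions and a spliced RNA series, initially about 1 to 1,000 copies.
3. Give the remaining wells to independent plants and routine controls.
4. Subtract the genomic signal, reporting copies per microgram instead of percentages if the unspliced peak saturates.
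5. Count an organ as positive only when its raw signal exceeds mean background by three standard deviations.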